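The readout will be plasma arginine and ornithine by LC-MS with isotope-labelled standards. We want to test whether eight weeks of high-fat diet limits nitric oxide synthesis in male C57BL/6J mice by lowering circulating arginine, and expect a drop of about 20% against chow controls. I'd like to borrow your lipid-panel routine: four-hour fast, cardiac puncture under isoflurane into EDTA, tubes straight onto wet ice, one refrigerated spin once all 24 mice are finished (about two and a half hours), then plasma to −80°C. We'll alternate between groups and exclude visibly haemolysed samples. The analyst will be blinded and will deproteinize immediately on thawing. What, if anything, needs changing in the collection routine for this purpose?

If the diet lowers circulating arginine, you should see less arginine and perhaps more ornithine. Arginase working in the tube would produce the same pattern, so the question is whether it could act more strongly in the high-fat samples.

Excluding visible haemolysis limits the red-cell contribution, and alternating groups balances waiting time. Neither helps if one group's blood starts with more enzyme. Hepatocytes are rich in arginase, and eight weeks of high-fat feeding can stress the liver enough to increase its leakage into plasma, which would look perfectly clear. That enzyme might lower arginine in the mouse, but it would also keep working after collection, when the body no longer replaces what is consumed.

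Would ice and EDTA be enough? Cooling slows arginase considerably without stopping it, and EDTA can't be relied on to strip its bound manganese promptly. With arginine at roughly 100 µM and an average wait of 75 minutes, an extra loss of only about 0.3 µM per minute would create your entire expected difference. I don't know that your samples would reach that rate, but even a third of it would materially distort the result. Labelled standards added after thawing can't correct for earlier losses, and deproteinizing then comes too late.

The fast and anaesthetic are shared by both groups and can stay, but the long hold could generate the very result you hope to find. Simply spinning sooner would still leave soluble arginase in the plasma, so it also needs inactivating.

I would replace the batch spin with a cold spin of each sample within about five minutes of collection. Immediately transfer a measured plasma aliquot into cold precipitant containing your labelled standards, and store that extract at −80°C.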